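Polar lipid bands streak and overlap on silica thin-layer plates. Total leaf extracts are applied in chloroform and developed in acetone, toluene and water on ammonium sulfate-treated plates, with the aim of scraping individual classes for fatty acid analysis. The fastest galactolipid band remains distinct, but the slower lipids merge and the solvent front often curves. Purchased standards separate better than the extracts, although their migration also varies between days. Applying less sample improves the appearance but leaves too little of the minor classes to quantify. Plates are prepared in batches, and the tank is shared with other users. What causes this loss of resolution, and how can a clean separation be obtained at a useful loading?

The likeliest cause is variable moisture in the plates and tank, made worse by overloading. Shifting standards and a curved front implicate the running conditions, while the poorer extract separation points to load or contaminants.

- Ammonium sulfate plates take up water quickly. Soak them in 0.15 M ammonium sulfate, dry for at least two days, and activate at 120°C for about 2.5 hours on the day of use. Cool in a desiccator and load promptly.

- A shared tank loses acetone and vapor saturation. Use a dedicated tank lined with filter paper, away from drafts, and equilibrate for 30 to 60 minutes with fresh acetone, toluene and water at 91:30:7.5. In humid weather, reduce the water to about 7 parts.

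- Concentrated spots overload the silica locally. Apply the same amount as a narrow streak 3 to 5 cm long, in small portions dried under nitrogen, staying 2 cm from the edges.

- Salts, water and other polar contaminants cause tailing. Wash the extract in chloroform and methanol (2:1) with a fifth to a quarter volume of 0.88% KCl, dry the lower phase and redissolve it in chloroform.

To distinguish these, run standards, extract at three loadings, and extract spiked with standards on one freshly activated plate. Poor standards alone implicate the plate or solvent, deterioration with loading indicates overload, and distorted spiked standards at low loading indicate contaminants. If phosphatidic acid is prominent, quench future harvests in isopropanol at 75°C to stop phospholipase D.

If minor classes remain too faint, pool bands from several lanes or fractionate on a silica cartridge, eluting neutral lipids with chloroform, glycolipids with acetone and phospholipids with methanol. The phospholipids can then be loaded much more heavily. Two-dimensional TLC is the fallback for persistent overlaps.

Locate bands with primuline, because iodine causes losses of unsaturated fatty acids. Add a 15:0 or 17:0 internal standard to each scraping before methylation, and include a blank silica scraping.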